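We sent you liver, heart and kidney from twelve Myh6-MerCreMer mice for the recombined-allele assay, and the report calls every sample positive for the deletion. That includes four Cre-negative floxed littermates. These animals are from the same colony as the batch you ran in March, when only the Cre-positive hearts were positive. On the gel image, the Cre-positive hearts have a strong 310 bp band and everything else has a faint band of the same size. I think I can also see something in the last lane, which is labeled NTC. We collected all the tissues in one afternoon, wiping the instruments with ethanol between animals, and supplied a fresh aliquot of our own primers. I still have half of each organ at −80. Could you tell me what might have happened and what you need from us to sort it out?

My best bet is contamination with deletion PCR product, most likely in a reagent or during our setup. The NTC contains no tissue, so if that band is real, your dissection cannot explain it. Please treat the report as invalid for now, although the strong heart bands probably reflect real recombination.

These are the possibilities, likeliest first:

1. Amplicon, perhaps from March, got into the water, master mix, pipettes or primers. We will run several NTCs with fresh reagents on a clean bench, comparing your primers with newly ordered ones. Bands with only your aliquot would implicate it, and possibly its parent stock.
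2. Heart DNA carried over during extraction or dissection, since ethanol does not destroy DNA. This would give clean repeat NTCs but persistent bands in the old extracts, which should disappear with freshly cut interior tissue.
3. Some animals carry a germline deletion or were misgenotyped. Neither explains the NTC, and an inherited deletion should give strong bands in every organ, so we would pursue this only if particular mice stay positive.

Please send the remaining organ halves from two Cre-positive and all four Cre-negative mice on dry ice, plus wild-type tissue if available. Keep the rest as backup. We also need the primer sequences, expected sizes, genotypes, tamoxifen history and dissection order. It would help to know whether the primers were aliquoted anywhere that PCR products are handled.

Once our NTCs are clean, we will trim the surfaces with a new blade per sample and re-extract alongside a blank, handling Cre-positive hearts last. Only those hearts should be positive, and they will retain a floxed band from nonmyocytes. If contamination persists, we can switch to primers outside the old amplicon, which cannot amplify it.

At your next harvest, take Cre-negative animals first and hearts last, and clean instruments between mice with 10% bleach followed by a thorough water rinse.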